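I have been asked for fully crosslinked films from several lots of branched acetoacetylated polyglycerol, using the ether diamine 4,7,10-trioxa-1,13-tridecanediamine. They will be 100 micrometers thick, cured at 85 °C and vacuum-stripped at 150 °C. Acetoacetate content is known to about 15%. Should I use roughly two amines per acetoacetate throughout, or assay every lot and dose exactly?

The first option uses excess as insurance. That fails wherever a surplus opens a competing reaction that later processing cannot undo. With 1,3-diaminopropane, the dangling end probably folds onto its own enamine, and the six-membered aminal persists without crosslinking. The glass transition then falls as feed rises past the optimum.

But that depends on a favourable ring. I count thirteen atoms between my nitrogens, and adding three gives a sixteen-membered ring, which is not favoured. Long ether diamines in this polymer reach a plateau, because removing the surplus lets transamination convert pendant amines into bridges.

Assaying each lot would therefore buy me little. I'll use about two amines per acetoacetate, which comfortably covers the uncertainty in every lot, then cure and strip to constant mass as usual.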